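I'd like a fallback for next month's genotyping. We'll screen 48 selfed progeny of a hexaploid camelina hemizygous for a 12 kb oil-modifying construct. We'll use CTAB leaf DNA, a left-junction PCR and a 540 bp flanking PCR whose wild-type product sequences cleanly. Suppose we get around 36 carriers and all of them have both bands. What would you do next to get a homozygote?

Most people would blame a small sample, but a third of carriers should be homozygous, and missing them all among 36 is less than a one-in-a-million chance.

I'd question the step where the right size is accepted as the right substance. With close relatives in the tube, that overcounts whatever you were expecting. People making antibody fragments meet this when two heavy chains pair up: the useless dimer runs like the proper heavy-light pair and is counted as product.

Your 540 bp band could likewise come from a homeolog, the matching locus in another subgenome. An intact target can outcompete it, which would explain a clean wild-type read. With 12 kb inserted in both alleles, that competition ends, and the homeolog may amplify. You could have a dozen homozygotes labelled hemizygous.

Keep the plants, and sequence their own flanking products. Compare the reads with all three subgenomes at positions where these differ. Plants giving consistent homeolog bases are probable homozygotes. Confirm them with new primers carrying more 3' mismatches to the homeologs, or run the junction PCR on about 16 unselected selfed offspring, all of which should be positive. If every flanking product really is on target, suspect that the insertion is abnormal, and move to another event.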